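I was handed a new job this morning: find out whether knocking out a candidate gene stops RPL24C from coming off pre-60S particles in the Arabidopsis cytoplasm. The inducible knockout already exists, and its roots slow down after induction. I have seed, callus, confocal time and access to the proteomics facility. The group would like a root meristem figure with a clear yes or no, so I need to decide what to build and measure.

My instinct is to tag RPL24C and watch it pile up in the cytosol, as its equivalent does in yeast. That could give me a false no. In these meristems RPL24C-YFP is already about as bright in the cytosol as in the nucleolus, and blocking release makes the cytosol fade. The reason is unknown. Since I would be seeing free and bound molecules together, fading would tell me little about what is stuck on particles.

What I need most is a dark starting cytosol, using a factor that has to wait for RPL24C to leave.

1. I will build YFP-NOG1-1, with the tag at the N terminus. BUD20-YFP is my reserve, as its support is only qualitative.
2. I will inspect uninduced roots before committing. If the cytosol rivals the nucleolus, I need another reporter.
3. I will check shuttling with 10 µg/mL leptomycin B, which should keep the protein in the nucleus.
4. I will image induced and control meristems at about three days without touching the settings between them. If I can put a second color on the targeted protein, its loss will mark the knockout cells.
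5. I will score a gain in mean cytosolic intensity after subtracting background. I can also report (cytosol − background)/(nucleus − background), but a dimmer nucleus alone would push that up.
6. I will set the threshold from variation among my control roots, because the existing imaging is too sparse to supply one.
7. I will harvest callus six days after induction, isolate cytosolic 60S fractions on sucrose gradients and compare them with controls by mass spectrometry, normalized to total signal.

I cannot skip the last step. The release order is borrowed from yeast, and another maturation fault might move my reporter too. I will say yes if the cytosol brightens and the particles are enriched for RPL24C, NOG1-1 and BUD20.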